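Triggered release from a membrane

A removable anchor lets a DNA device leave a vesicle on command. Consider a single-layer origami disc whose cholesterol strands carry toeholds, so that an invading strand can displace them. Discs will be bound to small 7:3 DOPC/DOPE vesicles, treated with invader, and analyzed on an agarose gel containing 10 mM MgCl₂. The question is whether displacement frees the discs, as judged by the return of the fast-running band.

A disc that has lost its anchors is an anchor-free origami, and in 10 mM Mg²⁺ such origami can remain adsorbed to these vesicles. Successful displacement could therefore look like failed release. How readily this adsorption appears differs from lab to lab, and it has been documented only qualitatively, so examine it before adding invader.

Run discs that never carried cholesterol with and without the highest planned lipid concentration. Do so in the working buffer, without supplementary NaCl that might mask sticking, and in parallel without Mg²⁺. For the latter, exchange the discs into 50 mM HEPES, 500 mM NaCl, pH 7.6, prepare vesicles and invader in that buffer, and omit magnesium from the gel and running buffer. Confirm that the exchanged discs look intact by atomic force microscopy and give one sharp band without lipid.

If the control runs freely in the working buffer, study release there. If it is retarded under both conditions, find the other cause before judging the invader. If only magnesium retards it, carry out both binding and release under the Mg²⁺-free conditions.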